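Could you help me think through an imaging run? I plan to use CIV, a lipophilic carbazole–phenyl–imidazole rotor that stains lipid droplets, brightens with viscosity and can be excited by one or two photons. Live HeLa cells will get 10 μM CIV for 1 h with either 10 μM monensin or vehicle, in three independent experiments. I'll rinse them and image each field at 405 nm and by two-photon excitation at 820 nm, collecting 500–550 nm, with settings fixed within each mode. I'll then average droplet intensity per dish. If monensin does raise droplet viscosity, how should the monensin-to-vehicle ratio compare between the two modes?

Droplet brightness is the product of the amount of dye, its excitation rate and its fluorescence quantum yield. A rotor senses viscosity through the last of these, because slower twisting leaves more excited molecules to emit. Whether one photon or two supplied the energy, the molecule normally relaxes to the same emitting state. The squared dependence in two-photon imaging applies to the excitation intensity, so it cancels between dishes at fixed settings and does not square the viscosity response.

One possible complication is that 405 nm and 820 nm could excite different dye populations, or that monensin could change the two absorption strengths unequally. However, two photons at 820 nm carry the energy of one at 410 nm, the emission window is shared, and the dye sits in a neutral lipid core largely sheltered from monensin's effects on ion gradients. A large change in droplet polarity would be needed to separate the ratios appreciably, which is unlikely.

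Background and optical sectioning also differ between modes. If background contributed a fifth of the control signal, a true twofold increase would read as 1.8-fold. For bright droplets with background subtracted and comparable outlines, the remaining discrepancy should be small. Monensin could also change dye loading or droplet size, but this would affect both modes similarly, so it matters more for interpreting the increase than for comparing the ratios.

The monensin-to-vehicle ratio should therefore be above one and approximately the same in both modes. A twofold increase at 405 nm should appear as about twofold at 820 nm, although the absolute intensities may differ greatly. Ratios should be calculated within each mode and experiment, using background-subtracted, unsaturated images. Agreement would show that the response is independent of excitation route, without separately proving that viscosity caused it.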